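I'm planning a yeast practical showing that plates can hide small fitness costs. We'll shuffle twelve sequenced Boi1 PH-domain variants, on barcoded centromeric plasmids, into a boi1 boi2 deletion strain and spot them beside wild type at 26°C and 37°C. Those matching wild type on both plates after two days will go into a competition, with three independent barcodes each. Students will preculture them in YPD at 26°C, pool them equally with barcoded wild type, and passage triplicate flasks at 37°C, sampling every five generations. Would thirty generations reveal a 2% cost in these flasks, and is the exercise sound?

Thirty generations should be enough. A 2% disadvantage per generation takes a variant's ratio to wild type down to about 0.55 of its starting value, or about 0.66 if you mean a 2% lower growth rate. With a few thousand reads per barcode and transfers large enough to avoid bottlenecks, either change should stand well clear of counting noise.

YPD removes selection for the plasmid marker, so plasmid loss might seem a risk. Here, though, the plasmid supplies the only BOI gene, and cells that lose it should be dead or badly impaired. That small drag also applies to wild type carried the same way. The shuffle could fix a stray mutation in a clone, and a barcode could amplify unevenly, but an odd clone would disagree with its two independent partners, while a constant amplification bias leaves the slope unchanged.

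Moving from 26°C to 37°C also delivers a brief heat shock, so a variant could fall behind once during adaptation and then grow normally. Your sampling already distinguishes that early step from a steady decline. Liquid culture differs from agar too, and I can't exclude a cost peculiar to flasks. Even so, a 2% cost would alter colony size too little to see reliably in a two-day spot, so the lesson holds. The real unknown is whether any of your twelve variants has a cost in that range.

The exercise is sound, and I would run it as planned. Have students plot the log ratio of each variant to wild type against generations and judge the slopes by their agreement across barcodes and flasks.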